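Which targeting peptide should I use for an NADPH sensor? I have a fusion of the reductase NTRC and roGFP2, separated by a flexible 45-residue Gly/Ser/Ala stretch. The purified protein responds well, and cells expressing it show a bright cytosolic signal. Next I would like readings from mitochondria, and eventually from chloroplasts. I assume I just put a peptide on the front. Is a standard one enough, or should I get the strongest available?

Accepted answer: Standard peptides are enough, but cut the linker to 30 residues first. With 45, this fusion can work in vitro and in the cytosol yet fail to accumulate in either organelle, probably because import fails. Shortening allows targeting without sacrificing the NADPH response. A stronger peptide is an untested fix.

Assemble the peptide, NTRC with both catalytic domains, the 30-residue linker and roGFP2, in that order. Use the human cytochrome c oxidase subunit 8 presequence for mitochondria, or the pea ferredoxin-NADP+ reductase transit peptide for chloroplasts. Order the 45-residue version with the same peptide, and image both against an organelle marker. Diffuse cytosolic fluorescence indicates a targeting problem, while no fluorescence could also mean poor expression or degradation.

Then confirm sensing with purified dimer and NADPH, and by perturbing NADPH supply in cells. Your inactive control needs the same linker, with all four active-site cysteines changed to serines.

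The evidence is qualitative, covers one sensor and leaves the mechanism unknown, so treat 30 as a starting point.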